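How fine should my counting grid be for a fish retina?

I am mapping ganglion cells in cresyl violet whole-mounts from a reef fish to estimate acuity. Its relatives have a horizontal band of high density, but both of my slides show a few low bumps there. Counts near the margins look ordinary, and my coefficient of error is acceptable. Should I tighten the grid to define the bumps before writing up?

Check the staining first, because a tighter grid cannot find unstained cells. Low bumps where you expect a band should make you suspect leftover vitreous. The gel can be hardest to remove along the central meridian, so the densest cells stain worst. You may be seeing only a third to a half of the real peak.

Ordinary margins do not exclude this, and the coefficient of error only describes sampling precision. Even two matching slides can share one dissection fault.

Look at the dips and the margins under identical illumination. A real dip contains crisp, well-coloured cells with room between them. A washed-out area is unmeasured, and if it touches the probable band or peak, you need a new preparation.

Here is how I would proceed:

1. Obtain several retinas, since some may fail.
2. Remove the vitreous completely while sparing the cell layer. Go over the centre and meridian again, noting anything left.
3. Mount with the ganglion cells uppermost, dry overnight in formalin vapour, and stain. Repeat the comparison above before counting.
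4. Sample roughly 200 sites for a coefficient of error under 0.1, then halve the grid size around the peak.
5. Keep indistinguishable displaced amacrine cells in the totals and declare this. They lie mostly outside the specialised regions in reef fish, so a flat correction tends to cut the peak too far.
6. Calculate f = 2.55 × lens radius in mm, then a = arctan(1/f) in degrees. Acuity in cycles/degree is √D/(2a), where D is peak cells/mm².
7. Check against cone maps, similarly sized relatives and any behavioural acuity, which should usually be lower.

The size of this bias is not firmly established, and your bumps could be real. I would believe them once they turned up repeatedly on clean, uniformly stained slides.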